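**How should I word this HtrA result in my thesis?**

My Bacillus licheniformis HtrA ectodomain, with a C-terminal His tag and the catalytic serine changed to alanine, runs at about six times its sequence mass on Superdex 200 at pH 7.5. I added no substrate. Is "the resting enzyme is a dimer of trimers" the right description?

For now, write "the inactive variant elutes as an apparent hexamer." That single substitution can raise the subunit count, although its generality is untested. To claim a resting state, revert it, purify the active ectodomain, and show that it remains full length and degrades β-casein. Then rerun both proteins at equal loads, substrate-free, and quote the wild type. Ligand removal cannot replace this experiment, because it doesn't undo the mutation. Leave out "trimers" as well: related Gram-positive ectodomains can be isolated as intact, active monomers, and your trace shows no three-subunit building block.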